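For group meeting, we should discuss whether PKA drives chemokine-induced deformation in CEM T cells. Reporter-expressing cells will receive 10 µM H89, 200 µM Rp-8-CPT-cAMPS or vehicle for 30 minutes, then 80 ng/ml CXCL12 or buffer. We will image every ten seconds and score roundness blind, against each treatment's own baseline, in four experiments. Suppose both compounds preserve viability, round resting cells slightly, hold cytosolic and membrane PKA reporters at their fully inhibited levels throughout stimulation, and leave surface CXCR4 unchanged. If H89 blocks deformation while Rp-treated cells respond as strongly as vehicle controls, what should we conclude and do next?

We have two compounds that silence the PKA reporters equally, yet only one stops deformation, so their shared action is unlikely to explain the block. H89 occupies an ATP site, and at 10 µM it can inhibit other kinases, including ROCK, which controls the myosin contraction that helps a T cell change shape. That gives it a ready way to block deformation whatever PKA is doing.

Could Rp simply have failed? It competes with cAMP and could be overwhelmed during stimulation, but both reporters stay fully inhibited throughout. A tiny pool of active PKA might escape both sensors, though nothing here points to one. Rp could also affect phosphodiesterases or other cyclic nucleotide targets, but those effects would have to replace a required PKA signal and restore the response to just the vehicle level. That seems a strained explanation.

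Death and receptor loss do not account for the H89 result, given preserved viability and surface CXCR4. Resting roundness could distort the scoring, but both drugs shift it slightly and each is compared with its own baseline. That shared rounding may even reflect a role for PKA in resting shape. The reporters themselves compete with natural substrates, and repeated illumination can stress cells, but both apply equally to the groups that deform normally.

We should conclude, with reasonable confidence, that the PKA activity we can measure is not required for CXCL12-induced deformation in these CEM cells, and that H89 most likely blocks it through another target. Further PKA inhibitors would add little. Our next experiment should be the same assay with 10 µM Y-27632 alongside H89. A matching block would make ROCK a stronger suspect without proving it is H89's target, while normal deformation would send us to other kinases and leave our PKA conclusion standing.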